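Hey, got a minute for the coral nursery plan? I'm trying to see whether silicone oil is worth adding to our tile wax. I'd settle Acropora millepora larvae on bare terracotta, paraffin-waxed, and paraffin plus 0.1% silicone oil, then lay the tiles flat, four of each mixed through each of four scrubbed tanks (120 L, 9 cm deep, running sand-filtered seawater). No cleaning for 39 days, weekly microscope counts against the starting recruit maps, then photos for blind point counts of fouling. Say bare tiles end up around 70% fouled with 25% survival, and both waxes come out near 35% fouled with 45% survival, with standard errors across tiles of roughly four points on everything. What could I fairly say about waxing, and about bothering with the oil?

Your photos respond to visible cover, so wax could look cleaner simply because thin films show up differently against it. But you would have to miss half the fouling to turn 70% into 35%, which is unlikely with 39 days of growth in decent images.

Your survival counts respond to visible living polyps, and algae could hide live recruits on bare tiles. If wax did nothing for survival, you would have to overlook nearly half the bare-tile survivors, and you would probably see supposedly dead recruits reappearing between weeks. With a microscope and starting maps, that much error is implausible. Ineffective wax should give similar readings across surfaces sharing a tank.

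You could fairly say that waxing halved fouling and raised survival by about 20 points over 39 uncleaned days. Each difference has a standard error of roughly six points, so both effects are convincing. Less overgrowth is the likely reason for better survival, though you haven't isolated that mechanism. The matching wax results are what you would expect if the oil added nothing, with room for roughly 11 points either way. I'd use plain paraffin and report no detectable benefit from 0.1% oil under these conditions.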